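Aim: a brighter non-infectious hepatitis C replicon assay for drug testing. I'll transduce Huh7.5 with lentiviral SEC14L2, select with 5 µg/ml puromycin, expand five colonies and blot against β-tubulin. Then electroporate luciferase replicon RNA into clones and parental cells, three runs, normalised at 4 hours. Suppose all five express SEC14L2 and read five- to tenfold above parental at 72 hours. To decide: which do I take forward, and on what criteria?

Let's start with what else could make a clone bright. Huh7-derived cells vary in permissiveness, and lentiviral insertion adds variation, so one colony could beat the parent by luck. But we would need that luck five times out of five, with similar gains. That is unlikely for separately picked colonies, and SEC14L2 already has a known route to helping replication, through vitamin E-dependent protection against lipid peroxidation. Our 4-hour normalisation also accounts for delivery and initial translation. An empty-vector line would tighten the attribution, but we don't need it to choose a useful assay line.

Next we ask whether the extra brightness could distort drug testing. Lipid peroxidation can influence replicase sensitivity to inhibitors, so modest potency shifts are possible, especially for redox-active compounds. That is unlikely to spoil routine ranking, and we can check it while qualifying the clone with reference drugs.

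So we take the gain as real and choose the clone with the most reproducible 72-hour window over a polymerase-inhibited or replication-defective background, using raw counts as well as normalised values. We want parental-like growth and morphology, good electroporation recovery, and stable SEC14L2 expression and signal over roughly ten passages. A steady sevenfold beats an erratic tenfold, and the strongest blot band earns no preference by itself. We run sofosbuvir and daclatasvir curves on the best two, looking for potencies within roughly two- to threefold of parental and a Z′ above 0.5. If they tie, we take the brighter, bank both early, and keep the serum lot fixed because it supplies the vitamin E.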